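To catalogue active hydrogenase complexes, biochemists separate them on a gel and supply hydrogen with a dye. Dilute hydrogen develops some bands but leaves out others that pure hydrogen reveals, probably because their requirements differ.

Microbiologists cataloguing a regulator's DNA binding sites can also get a short list. An inducer dose adequate for one strain misses sites in another, probably because less of its regulator is activated. Both inventories stop wherever the test runs out of strength.

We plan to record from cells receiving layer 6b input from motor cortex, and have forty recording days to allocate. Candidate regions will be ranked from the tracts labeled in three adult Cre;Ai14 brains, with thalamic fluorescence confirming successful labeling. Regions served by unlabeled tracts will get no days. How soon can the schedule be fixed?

This inventory is also validated by its most conspicuous entry. The reporter is the dilute gas or low dose, and callosal axons are the omitted entries, probably through faint labeling. The opposite cortex could receive no recording days despite receiving axons.

Because Ai14 can show the thalamic pathway and wholly miss the callosal one, fix the schedule only after viral tracing. Reserve three to four weeks for expression after unilateral injection of AAV2-CAG-Flex-ArchT-GFP, starting from 200 nL and including large injections. Add time to section both the callosum and the opposite cortex, and allocate the days from that map.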